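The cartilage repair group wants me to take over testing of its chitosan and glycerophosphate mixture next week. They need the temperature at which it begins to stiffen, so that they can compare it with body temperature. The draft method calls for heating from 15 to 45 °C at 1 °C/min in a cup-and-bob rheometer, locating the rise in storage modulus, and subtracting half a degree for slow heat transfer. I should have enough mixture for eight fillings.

I can't justify that subtraction yet. Aqueous atactic poly(N-isopropylacrylamide) at 5.5 wt% gives a lower recorded onset in a cup and bob at 1–2 °C/min than on slow ramps, though agreement between labs is incomplete. Should chitosan behave likewise, subtracting would push a low answer lower. I'll use four fresh fillings, two at 0.2 °C/min and two at 1 °C/min, at a strain small enough not to affect the modulus. If the onsets agree within scatter, I'll keep 1 °C/min. Otherwise I'll slow the ramp until the onset settles and use that rate.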